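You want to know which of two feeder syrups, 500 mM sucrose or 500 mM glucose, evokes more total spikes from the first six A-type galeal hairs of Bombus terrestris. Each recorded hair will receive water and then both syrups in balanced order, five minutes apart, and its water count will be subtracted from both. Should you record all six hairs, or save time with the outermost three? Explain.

Carryover between syrups is the obvious worry, but the rests and balanced order deal with it. A subtler issue is that a blank may itself evoke a response, so that subtracting it understates the treatment. Hairs 4–6 do fire more to water than hairs 1–3, and solutes suppress that firing, which is why thresholds should come from hairs 1–3.

To mislead, however, the blank must influence the final comparison. Here the same count is taken from both syrups, and (sucrose − water) − (glucose − water) is simply sucrose − glucose. Nor does the origin of each spike matter, since the question concerns total firing.

Record all six hairs, as these are the set of interest, and analyse the paired differences with bee as a random effect.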